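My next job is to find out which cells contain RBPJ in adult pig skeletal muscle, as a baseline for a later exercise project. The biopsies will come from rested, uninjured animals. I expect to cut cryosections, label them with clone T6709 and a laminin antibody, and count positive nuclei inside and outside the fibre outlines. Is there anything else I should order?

The detail that matters is T6709 on rested tissue. In mouse heart it misses nearly all resting RBPJ, yet stains strongly after injury while total-RBPJ staining stays similar. It may prefer the Notch-activated complex. Reports from different labs are mixed, and I can't predict pig muscle from them. I'll order Cell Signaling's rabbit total-RBPJ monoclonal, check its suitability for pig, and run both on adjacent resting sections, with no-primary slides and any knockout material available. Unless T6709 also stains clearly and specifically, I'll build the baseline on total-RBPJ staining.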